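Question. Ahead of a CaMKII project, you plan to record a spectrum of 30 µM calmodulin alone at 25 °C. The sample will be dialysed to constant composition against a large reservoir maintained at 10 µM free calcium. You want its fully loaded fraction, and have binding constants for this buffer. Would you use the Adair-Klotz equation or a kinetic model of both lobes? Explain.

Model answer. An equilibrium expression is being considered for a multisite protein at modest ligand concentration. Such expressions can overcount filled molecules if binding is unfinished or consumes the ligand assumed to be free.

Those effects probably explain why, with limited calcium and only seconds to react, equilibrium loading can predict 100-fold or more CaMKII autophosphorylation than lobe-resolved kinetics, outweighing the severalfold reduction from permitting only full calmodulin to bind.

Neither effect can operate here. Dialysis continues until binding has settled, and the reservoir replaces the ions taken up, so 10 µM is the true free concentration. A consistent kinetic model would simply converge on the equilibrium answer. I would insert 10 µM into the Adair-Klotz equation and report the four-ion fraction.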